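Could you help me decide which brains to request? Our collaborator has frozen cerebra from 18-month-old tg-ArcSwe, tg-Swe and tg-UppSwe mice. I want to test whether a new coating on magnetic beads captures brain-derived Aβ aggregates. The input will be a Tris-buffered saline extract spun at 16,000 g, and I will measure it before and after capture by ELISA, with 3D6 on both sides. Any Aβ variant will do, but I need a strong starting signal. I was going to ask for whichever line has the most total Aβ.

Request tg-UppSwe first. At 18 months it has much less total Aβ than the other two lines, mainly because it deposits little Aβ1-40. Even so, it gives the most 3D6-3D6 aggregate signal in a 16,000 g supernatant. After 100,000 g it gives the least. Total Aβ, or a ranking from the harder spin, would therefore send you to a weaker source for your beads.

Here is how I would prepare the material and confirm the choice.

1. Obtain several brains per line, plus wild-type brain as a blank.
2. Bead-homogenise the cerebrum at 1:5 tissue to Tris-buffered saline. Keep to this preparation, since the ranking is not established for gentler homogenisation.
3. Spin for one hour at 16,000 g and 4 °C, and collect the supernatant.
4. Mix each supernatant and split it. Spin half at 100,000 g, and keep the other half cold in a matching tube.
5. Assay both halves in dilution series, with 3D6 for capture and detection.
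6. Rank the lines on the 16,000 g halves, because that is your input. Treat differences within animal-to-animal scatter as ties.

The difference between the halves tells you how much signal sediments, but cannot tell you its origin. Homogenisation might release diffuse plaque material, or the Uppsala peptide might form large assemblies outside plaques. Neither explanation is established, and you do not need one to choose your tissue.

Expect much of the tg-UppSwe signal to sediment at the higher speed, and if it does, avoid calling the captured material small oligomers. As a precaution, mix the extract while dispensing it onto the beads and add no further clarification. Report the spin with your results.

If you later need aggregates that stay soluble at 100,000 g, switch to tg-ArcSwe or tg-Swe. For the present experiment, plan on tg-UppSwe.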